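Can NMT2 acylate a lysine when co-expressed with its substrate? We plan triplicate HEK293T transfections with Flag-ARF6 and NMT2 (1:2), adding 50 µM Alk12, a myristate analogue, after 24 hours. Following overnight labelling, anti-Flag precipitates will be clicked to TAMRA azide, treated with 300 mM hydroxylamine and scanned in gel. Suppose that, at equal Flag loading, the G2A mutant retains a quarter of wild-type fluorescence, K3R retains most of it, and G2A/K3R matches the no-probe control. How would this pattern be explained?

Your mutants separate the two candidate sites well. Gly2 is ARF6's usual myristoylation site, so G2A should remove that signal. What remains disappears when Lys3 is also changed, which points to the lysine side chain. That is chemically reasonable, since its amine sits on a flexible arm close enough to the N-terminus to reach the enzyme's active site.

The residual signal could in principle come from cysteine acylation or a co-precipitating protein. However, hydroxylamine cleaves thioesters while sparing amides, and either source should persist in the double mutant. Yours falls to the no-probe level, leaving little room for them.

You might also wonder whether abundant NMT2 and overnight labelling force a reaction that is rare at natural enzyme levels. They could, but you are asking whether the enzyme can do this on co-expression, so even a wholly overexpression-dependent reaction would count. The converse matters a little more, because HEK293T cells have their own NMT1 and NMT2, which may supply part of the signal. The overexpressed enzyme is a likely source, and running G2A with empty vector or inactive NMT2 would establish its share.

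The pattern is best explained by ordinary acylation of Gly2 together with less efficient, amide-linked acylation of Lys3, supporting lysine acylation by NMT2 under your conditions. K3R stays bright because it keeps the main site, G2A retains only the lysine signal, and G2A/K3R has neither acceptor. The quarter describes labelling in G2A, where the lysine has no glycine to compete with, so it need not equal the lysine's share on wild-type ARF6.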